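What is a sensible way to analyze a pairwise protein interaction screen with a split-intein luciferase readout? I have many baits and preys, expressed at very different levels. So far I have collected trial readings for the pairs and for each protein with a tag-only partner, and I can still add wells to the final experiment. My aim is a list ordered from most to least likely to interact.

Light appears whenever the intein halves meet and splice, including through chance encounters, so abundant proteins glow without binding. This background can lag well behind the product of the tag-only readings, B × P. Dividing by that product then overcompensates and gains you little.

Add several dozen implausible pairings spanning your candidates' products to the final experiment. From their signals, S, estimate the intercept and slope of log S = α + β·log(B × P), excluding all candidates. Then order your list by log S − α − β·log(B × P), with the largest excess over background first.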